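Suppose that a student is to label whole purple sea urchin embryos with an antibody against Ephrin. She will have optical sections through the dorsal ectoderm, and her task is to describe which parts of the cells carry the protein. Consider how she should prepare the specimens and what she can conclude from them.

Most visible dorsal Ephrin lies on cytonemes, fine basal threads, after fixation in the cytoskeleton-stabilizing buffer PEM.

**1. What would ordinary buffered formaldehyde or methanol show?**
They stain the right tissue but, on limited evidence, miss the threads, so Ephrin seems restricted to cell bodies.

**2. Does this hold for other ligands or species?**
That is unknown. Compare PEM with the usual fixative on one batch before calling a ligand restricted to cell bodies.

**3. How should she fix her embryos?**
She should use PEM fixative from an established urchin protocol. Twenty minutes in a modified version works.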